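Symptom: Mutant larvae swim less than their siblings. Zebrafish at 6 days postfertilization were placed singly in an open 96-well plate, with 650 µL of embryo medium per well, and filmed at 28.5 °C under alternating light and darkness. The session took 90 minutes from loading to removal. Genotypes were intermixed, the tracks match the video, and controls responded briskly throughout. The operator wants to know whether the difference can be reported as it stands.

Activity traces reflect both the animal and the water it swims in. Over several days, open wells evaporate and each refill abruptly dilutes the concentrated salts, which may weaken behavior. Such recordings call for sealing with optical adhesive film, which larvae tolerate, and excluding wells with bubbles.

This session lasted only 90 minutes, however. Evaporation from 650 µL is negligible in that time, and nothing was refilled. Keep using open plates for this assay. Compare distance traveled between genotypes, with one value per larva, and report the difference with its confidence interval.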